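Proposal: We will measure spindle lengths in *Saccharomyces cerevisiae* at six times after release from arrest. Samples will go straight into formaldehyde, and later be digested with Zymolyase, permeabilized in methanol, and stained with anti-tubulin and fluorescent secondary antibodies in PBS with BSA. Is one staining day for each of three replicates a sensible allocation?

Review: Spindles won't keep growing while samples queue, since each is fixed on collection.

Part of each day goes to dismantling a barrier so that a large molecule can pass. Such work is wasted if the delivery method already gets its cargo across. That happens in living *S. cerevisiae*, where the peptide reagent Xfect carries even β-galactosidase into intact cells about as well as into spheroplasts. One might therefore hope to shorten your schedule by dropping the digestion.

However, that unexplained uptake involves a carrier peptide and live cells, and you have neither. Free antibodies penetrate the fixed wall poorly, so undigested cells would leave you few spindles to measure.

Keep the three days as proposed. Digest in sorbitol buffer as usual, stop when the cells look dull grey under phase contrast, and stain each replicate's six samples together.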